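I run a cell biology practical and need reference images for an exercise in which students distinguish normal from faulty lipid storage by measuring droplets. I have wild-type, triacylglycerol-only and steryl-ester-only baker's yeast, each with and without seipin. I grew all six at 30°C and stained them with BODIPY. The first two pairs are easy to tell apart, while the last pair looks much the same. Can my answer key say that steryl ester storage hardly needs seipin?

That answer would teach a false negative. With steryl esters as their sole reserve, yeast at 30°C produce only a few little droplets, leaving seipin loss little room to show. Retake your pictures after a 24-hour incubation at 37°C. Expect more steryl ester, more droplets in the parent, and a conspicuous mix of minute and oversized ones in the mutant.

Set up three independent cultures per strain from overnight starters, at OD600 0.1 in synthetic medium with 2% glucose and no inositol. Shake at 200 rpm, with companion flasks at 30°C. Once you have confirmed that the cells are alive and stationary, label with 1 µg/mL BODIPY 493/503 and scan from top to bottom. Use the images only if the parent has gained droplets and the mutant is visibly abnormal.

Have the class pool about 1,500 diameters per strain and plot histograms, as averaging can conceal the two extremes.

Your other pairs should differ strongly at either temperature. Note in the key that heat changes membrane lipids too, so additional steryl ester may be only part of the explanation.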